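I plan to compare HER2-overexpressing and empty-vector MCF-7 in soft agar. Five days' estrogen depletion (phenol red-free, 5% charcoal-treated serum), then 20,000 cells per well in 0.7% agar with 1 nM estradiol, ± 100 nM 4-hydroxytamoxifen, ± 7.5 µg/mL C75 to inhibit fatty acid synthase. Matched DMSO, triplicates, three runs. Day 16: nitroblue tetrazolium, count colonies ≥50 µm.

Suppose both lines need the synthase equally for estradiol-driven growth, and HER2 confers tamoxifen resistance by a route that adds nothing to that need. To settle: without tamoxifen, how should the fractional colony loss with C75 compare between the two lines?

Soft agar counts the cells that can divide without attachment often enough to reach 50 µm, which takes roughly four or five doublings. Estrogen depletion lowers the background so that added estradiol drives most of that growth, and C75 restricts the fatty acid supply for new membrane. Dividing each line's C75 count by its own estradiol-plus-DMSO count removes differences in how many cells start a colony.

The size cutoff could separate the lines if one grew so much faster that its inhibited colonies still passed 50 µm. However, both have ample estradiol and the same 16 days, and resistance to tamoxifen does not itself imply such a lead when the drug is absent. Nothing supposed here gives reason to expect a large skew.

The fractional loss should therefore be about the same in both lines. If C75 halves the vector colonies, it should roughly halve the HER2 colonies, even if the absolute counts differ. HER2's advantage should appear in the tamoxifen wells, as better retention of colonies without C75.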